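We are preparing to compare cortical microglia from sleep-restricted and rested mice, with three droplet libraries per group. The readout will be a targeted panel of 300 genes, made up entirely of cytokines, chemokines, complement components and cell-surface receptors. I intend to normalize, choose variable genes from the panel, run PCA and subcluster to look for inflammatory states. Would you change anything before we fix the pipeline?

Your pipeline suits this assay. With whole-transcriptome droplet data from mouse glia, I would keep Cmss1 and Cdk8 out of the variable features, since they can run high across one library and warp subclusters. Neither belongs to the gene classes on your panel, so they will have no counts and cannot affect the clustering. Filter poor cells, normalize, select your variable genes, and run PCA and subclustering. Then compare the states between groups with each library as a replicate. Go ahead without adding any exclusions.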